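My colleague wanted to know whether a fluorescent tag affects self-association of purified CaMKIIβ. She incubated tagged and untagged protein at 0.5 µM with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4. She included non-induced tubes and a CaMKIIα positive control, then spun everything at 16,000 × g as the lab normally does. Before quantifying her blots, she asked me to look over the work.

The induction is sound, but I would repeat the experiment with a 100,000 × g spin. At her force, even untagged β leaves most of its clusters in the supernatant, so both constructs could look inactive whatever the tag does. The α control would not expose this failure, because α clusters sediment more readily. Those of β are probably smaller or less dense, though that is inferred from pelleting.

She should first clear all stocks for 45 min at 100,000 × g and 4 °C, so that old aggregates do not contaminate the pellets. After induction, she should spin equal volumes for 30 min at that same force and temperature. Each construct needs its own pH 7.4 EGTA control without calcium, calmodulin or ADP. This measures sedimentation of free holoenzymes and must stay soluble enough to reveal an increase.

For each construct, she should report pellet/(pellet + supernatant) with and without induction, plus their ratio. Parallel tubes at 16,000 × g remain useful, because they could reveal whether the tag promotes larger clusters.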